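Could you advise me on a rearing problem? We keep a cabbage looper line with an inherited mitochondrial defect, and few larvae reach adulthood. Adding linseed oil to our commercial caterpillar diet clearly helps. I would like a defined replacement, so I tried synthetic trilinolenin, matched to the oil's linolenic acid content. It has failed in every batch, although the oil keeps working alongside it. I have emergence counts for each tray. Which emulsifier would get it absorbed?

Hold off on the emulsifier and read the diet's label. Many caterpillar diets contain methylparaben, the antifungal that fly workers call nipagin, and it can harm mitochondria. If your synthetic fat is mildly toxic too, the two burdens together could cancel a real benefit. The oil may carry no such extra burden, so its success does not clear the diet. Repeating the experiment would simply repeat the interaction.

The evidence for this comes from one fly mutant, and the mechanism is unproven, but you can check it cheaply in your moths.

1. List the additives in everything the larvae eat or touch, and flag those that stress mitochondria. If there are none, this test is a low priority.

2. Obtain the same diet with and without methylparaben. Prepare each version plain, with trilinolenin and with linseed oil, keeping your present doses and mixing method. The plain, preservative-free diet is essential because it shows what removal does alone.

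3. Put healthy loopers on all six diets as well. Even a small loss on trilinolenin suggests harm that could offset rescue.

4. Begin with at least five independent trays of 25 first instars per line and diet, adding more if trays vary widely. Use fresh diet and record mold.

5. Within each diet version, subtract plain survival from supplemented survival to get the benefit. Then subtract the benefit with methylparaben from the benefit without it. That difference measures masking. Calculate its confidence interval using trays as replicates.

If trilinolenin beats the plain diet without preservative, it is sufficient under those conditions, but compare it with the oil before calling it a full replacement. If removal lifts every group equally, the preservative is harmful but does not explain your puzzle. If trilinolenin still fails, turn to purity, dose, combinations and uptake, where your emulsifier may be useful.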